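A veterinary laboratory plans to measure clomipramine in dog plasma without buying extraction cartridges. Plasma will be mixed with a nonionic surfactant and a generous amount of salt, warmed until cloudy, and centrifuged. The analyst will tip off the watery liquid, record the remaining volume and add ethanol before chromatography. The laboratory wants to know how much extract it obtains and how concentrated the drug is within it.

Begin with what stays in the tube. If the surfactant-rich phase has volume V and contains an amount of drug n, its concentration is n/V. If an aqueous volume W, holding little drug, also stays, the apparent concentration is n/(V + W). The volume is overstated by the fraction W/V. Supposing V were 100 µL and W were 50 µL, the volume would read half again too large and the concentration a third too low.

Next consider what sets W. Tipping removes liquid above the extract, so W is small when the surfactant lies at the bottom. Salt, however, raises the density of water, and sufficiently salty liquid sinks beneath the surfactant. In human EDTA plasma with 6% Triton X-114 near neutral pH, heated to 60 °C and spun at 25 °C, 20–30% (w/v) ammonium acetate can leave aqueous liquid on both sides of the extract. The whole lower layer then counts towards W. The dog plasma mixture may separate similarly.

Finally, weigh what the salt buys. In that human system, 10% gives two layers, 20% recovers only about a tenth more antidepressant on average, and 30% recovers less than either. Going to about pH 10 at 10% salt gains roughly a third. These relations suggest the following order of work.

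1. Prepare spiked dog plasma with modest salt, starting at 10% if it is ammonium acetate.
2. Since clomipramine is basic, try about pH 10 before increasing the salt.
3. Warm and centrifuge, and then count the layers and find the viscous phase before pouring.
4. If it is the lower of two layers, decant, measure and dilute.
5. If more salt is needed and the extract lies in the middle, decant the top layer and withdraw the bottom one by microsyringe, which may improve the measurement.
6. Compare retained volume, recovery and matrix effect with and without withdrawal, alongside the low-salt tube.

The laboratory should start with low salt and alkaline pH, and pour only after locating the extract.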